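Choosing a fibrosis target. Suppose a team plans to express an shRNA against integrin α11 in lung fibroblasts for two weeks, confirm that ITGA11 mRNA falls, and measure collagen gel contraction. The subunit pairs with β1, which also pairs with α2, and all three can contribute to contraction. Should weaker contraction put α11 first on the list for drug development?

A knockdown can remove more than its target. In Drosophila larval motor neurons, Rbp RNAi lowers three partners' transcripts, unc-13 by about half, and cuts active-zone Unc-13A by roughly two-thirds. Whether this integrin hairpin does likewise must be measured. Quantify β1 and α2 mRNA and surface protein against matched controls, with enough independent cultures to detect a 30–50% loss. Advance α11 if the confidence intervals exclude meaningful partner loss. If either partner falls, report a combined perturbation and defer the ranking until the contributions are separated.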